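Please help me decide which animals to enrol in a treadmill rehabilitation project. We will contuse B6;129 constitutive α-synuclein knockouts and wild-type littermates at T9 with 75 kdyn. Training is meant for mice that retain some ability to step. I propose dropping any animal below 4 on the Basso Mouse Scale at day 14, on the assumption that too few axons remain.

Your cutoff would discard knockouts that can step. With this injury they walk worse than controls yet retain more axons just above the lesion centre. Compare the littermates blind and drug-free on days 7 and 14, and keep cords for histology. If knockouts score lower, rescore both genotypes 15 minutes after intraperitoneal SKF-81297, a dopamine agonist, at 1 mg/kg. At day 14 it briefly adds about one point in knockouts, getting non-steppers onto their soles. That demonstrates capacity, though neither dopamine deficiency nor a future training benefit. Count mice reaching 4 as able to step.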